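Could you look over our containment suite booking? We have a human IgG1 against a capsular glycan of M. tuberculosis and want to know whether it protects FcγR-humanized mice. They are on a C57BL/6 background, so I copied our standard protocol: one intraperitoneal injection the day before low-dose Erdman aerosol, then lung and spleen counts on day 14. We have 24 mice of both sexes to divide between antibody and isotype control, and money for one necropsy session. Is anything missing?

Your booking needs to move by a week. Despite the shared background, untreated humanized mice can carry fewer lung bacteria than wild-type mice at two weeks, then catch up by about four. On day 14, low control counts could leave a useful antibody little room to show protection.

Book the necropsy for about day 21. Give 50 μg intraperitoneally on day −1 and again on day 10 to maintain exposure, treating the isotype group identically. The extra week should still put you ahead of the anti-human IgG response, which tends to emerge at four to five weeks. Save baseline and terminal serum to check.

Split the sexes evenly, and check your numbers with n ≈ 16 × (SD/difference)², using log10 counts from the humanized line. Twelve per group would cover an SD of 0.5 and a difference of 0.6.

Make lungs the primary outcome. Spleens may still yield no colonies, and those values should be treated as left-censored.

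Day 21 rests on limited evidence from one laboratory, so confirm that control counts sit well above your detection limit before believing a negative result.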